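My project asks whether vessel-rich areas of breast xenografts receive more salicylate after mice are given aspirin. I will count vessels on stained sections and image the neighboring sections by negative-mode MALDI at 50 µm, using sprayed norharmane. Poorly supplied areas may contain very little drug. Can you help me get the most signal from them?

Try norharmane with 5 mM peracetic acid, and resist adding extra. That dose boosts spotted salicylate some 1.5- to 3-fold in mouse liver, kidney and tumor, and helps in aspirin-dosed animals too. Doubling it leaves tumor signal at no more than half that of plain matrix, while 1 mM achieves little. Broad dose steps can therefore hide the benefit.

The tumor evidence may not cover your line, so check it first. Dry matching droplets of 1 mM salicylate on serial sections of an undosed xenograft. Freshly dissolve norharmane to 10 mg/mL in 70% acetonitrile with 0.1% trifluoroacetic acid, with and without the additive. Spray each version on three separate slides in separate runs (20 passes, 70 °C, 0.1 mL/min, 1000 mm/min, 2 mm tracks). Confirm that coverage suits 50 µm pixels, then compare unnormalized m/z 137.02 intensities.

If there is no clear improvement, verify the stock concentration and explore 2, 3.5 and 7 mM. Map your tumors with the dose that beats plain matrix beyond replicate variation, leaving the additive out if none does.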